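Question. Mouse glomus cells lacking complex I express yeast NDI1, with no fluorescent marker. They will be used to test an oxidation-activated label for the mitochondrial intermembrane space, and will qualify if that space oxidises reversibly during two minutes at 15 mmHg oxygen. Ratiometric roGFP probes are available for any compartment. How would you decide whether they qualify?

Model answer. Uneven probe expression is little worry, because a ratio cancels differences in probe amount.

A foreign enzyme is doing a native one's job, and such a substitute can produce a familiar signal from a new place. Indeed, matrix-facing NDI1 turns these cells' hypoxic fall in matrix reactive oxygen species into a rise, and peroxide probably spreads outward. That misleads anyone who infers a source from the intermembrane signal. Here, however, the requirement is only that the space oxidises, and peroxide from either source would meet it.

I would therefore target roGFP to the intermembrane space alone. Record before, during and after hypoxia, calculate the background-subtracted excitation ratio F400/F484, and finish with the usual probe check of 0.1 mM hydrogen peroxide. The cells qualify if the ratio rises in hypoxia and recovers on reoxygenation.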